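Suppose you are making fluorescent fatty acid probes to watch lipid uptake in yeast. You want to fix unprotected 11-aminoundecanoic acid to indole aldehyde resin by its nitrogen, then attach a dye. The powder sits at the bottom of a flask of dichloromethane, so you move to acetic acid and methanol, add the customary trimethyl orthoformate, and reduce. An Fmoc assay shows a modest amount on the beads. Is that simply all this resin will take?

Probably not. Your solvent was sensible, because with excess amino acid, reductive amination proceeds even though acid protonates amines. The thing to change is the drying agent. Orthoformate sounds like the natural partner for acid, yet you can expect around three times as much loading with molecular sieves. The reason is unsettled. Orthoformate may use up amine, or tie up the aldehyde as an acetal.

So, for 150 mg of resin, dissolve twenty equivalents of your powder in 7.5 mL of glacial acetic acid. Pour that onto the resin in 5 mL of dry methanol with 5 g of 3 Å sieve beads. Yes, the sieves outweigh the resin more than thirtyfold. Shake for eighteen hours at 37 °C.

Now pour the suspension off the sieves, and only then add thirty equivalents of sodium cyanoborohydride in 2.5 mL of dry methanol. Give it eighteen hours at room temperature, vented in the hood, since it releases hydrogen and possibly HCN. The liquids are cyanide waste.

That factor of three rests on little evidence and may shift with chain length, so repeat your Fmoc assay before spending any dye.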